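AMPK purified from bacteria normally arrives with a phosphate that stabilises its drug-binding pocket. Swapping a cysteine elsewhere in the enzyme prevents this modification, possibly by blocking an oxidation step. The resulting weak drug response is easily assigned to the cysteine itself.

In a simulated neural network, scrambling connection strengths erases learned wiring, but probably also leaves some neurons under-inhibited. The collapse in performance makes the wiring seem indispensable. These cases share a logic, in which an unnoticed second change enlarges the first.

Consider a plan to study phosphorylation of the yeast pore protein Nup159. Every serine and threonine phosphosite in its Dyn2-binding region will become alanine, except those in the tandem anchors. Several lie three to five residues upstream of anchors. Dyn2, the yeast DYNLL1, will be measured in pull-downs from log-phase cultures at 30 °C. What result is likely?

The substitutions border recognition motifs, where a residue can serve two functions and lose both at once. Dyn2 contact is the potential second casualty, like the network's stability. We should suspect reduced binding that masquerades as a need for phosphate.

In 53BP1, replacing a serine five residues before an anchor weakens DYNLL1 binding, probably directly, and compounds a second motif's mutation. For Nup159, protect every anchor, at least five preceding residues and a short downstream margin. Test the protected sites singly and combined in separate constructs. Finally, compare unphosphorylated wild-type and mutant fragments in vitro, where any binding difference cannot reflect lost phosphate.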